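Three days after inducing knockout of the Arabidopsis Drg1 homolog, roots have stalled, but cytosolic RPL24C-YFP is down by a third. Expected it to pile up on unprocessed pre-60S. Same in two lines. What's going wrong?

Most likely it's the reporter. In Arabidopsis roots, RPL24C-YFP is already strongly cytosolic, and that signal can fall when release is blocked. Why is unclear, but fluorescence sums free and bound protein, so the trapped pool can grow while the total shrinks.

Switch to YFP-NOG1-1, which is normally nucleolar and, judging from yeast, leaves pre-60S only after RPL24C. Check that uninduced cytosol is dim, then score increased background-subtracted cytosolic intensity at three days, matching settings and cell types. The cytosolic to nuclear ratio is a supplement, since nuclear loss alone raises it.

If NOG1-1 doesn't accumulate either:

1. Stalled roots cut ribosome production, so if both compartments are dimmer, image at 12, 24, 36 and 48 hours to catch cells before growth stops, and check reporter mRNA by qPCR.

2. If cells near the tip are large and vacuolated, the meristem has probably differentiated. Sample earlier and exclude vacuoles from your masks, since they drag the mean down.

3. The fusion may be degraded or poorly incorporated. Check for free YFP on an anti-GFP blot and for nucleolar enrichment in uninduced roots. If either looks wrong, move the tag.

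Other maturation defects could also strand NOG1-1, so confirm by mass spectrometry of 60S sucrose gradient fractions from nuclei-depleted extracts. RPL24C and NOG1-1 should both be enriched over controls. Check that you're tracking the Rlp24-like locus, as the naming overlaps with mature L24. No enrichment despite confirmed editing would make me question the gene assignment, since Drg1 has several close CDC48-family relatives.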